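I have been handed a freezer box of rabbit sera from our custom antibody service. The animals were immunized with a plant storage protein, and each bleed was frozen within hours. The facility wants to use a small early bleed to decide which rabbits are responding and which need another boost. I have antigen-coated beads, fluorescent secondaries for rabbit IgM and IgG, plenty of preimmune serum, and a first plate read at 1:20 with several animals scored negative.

These readings arise when antibody binds the bead and a labelled secondary binds that antibody. Serum frozen so quickly also brings active complement, which probably gets in the secondary's way. In mice the loss can be around two- to tenfold, enough to erase a weak responder while leaving strong ones positive. I cannot rely on dilution, which may uncover abundant IgG and still miss sparse IgM.

I also cannot assume that rabbits behave like mice. Findings differ among labs and species, so I need my own paired test.

I will divide weak, strong and preimmune sera, hold one portion at 56°C for 30 minutes, and then dilute both portions twofold from 1:20 to 1:160. For each isotype, I will look for heated-to-unheated ratios clearly larger than the preimmune ratios. Every treatment and dilution gets its own threshold, the mean plus three standard deviations of about 25 negatives.

If heating improves separation, I will rescore the whole box that way, probably at 1:20. If it does not, or it harms IgM, I will leave it out.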